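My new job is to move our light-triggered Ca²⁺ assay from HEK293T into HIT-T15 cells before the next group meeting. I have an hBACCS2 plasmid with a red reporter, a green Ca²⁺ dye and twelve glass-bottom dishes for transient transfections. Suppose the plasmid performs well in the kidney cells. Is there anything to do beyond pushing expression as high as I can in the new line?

Pushing expression would work against me. With hBACCS2 alone, brighter HIT-T15 cells give smaller Ca²⁺ rises. A good HEK293T result would offer no reassurance, since nearly all those cells respond and have no use for more ORAI1. In strongly expressing HIT-T15 cells, usable Orai is what runs short.

So my main task is changing the plasmid. Human ORAI1 belongs on the actuator's transcript, which gets many cells responding over the whole span of expression.

The imaging is straightforward. I will wait 24–36 h after transfection and load 2.5 μM Fluo-8/AM with the lights off. The bath will be room-temperature Ringer's with 2 mM CaCl₂, and 488 nm frames at 0.2 Hz will both stimulate and report. My readout is ΔF/F at 100 s. I will log and drop cells with high resting Ca²⁺ or off-scale signals, but flat traces stay in.

All twelve dishes will get hBACCS2-IRES-ORAI1-IRES-mCherry, and I will recommend to the group whichever expression range gives the best measured responses.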